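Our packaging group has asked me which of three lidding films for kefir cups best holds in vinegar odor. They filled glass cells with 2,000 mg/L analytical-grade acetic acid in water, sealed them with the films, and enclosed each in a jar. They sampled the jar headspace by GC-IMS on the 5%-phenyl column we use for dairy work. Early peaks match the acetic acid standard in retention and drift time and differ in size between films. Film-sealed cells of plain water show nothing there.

I should accept the acetic acid assignment and get on with ranking the films.

I would hesitate if the cells held actual kefir. Its ethyl acetate and diacetyl can pass for the acid on this column type, and the acid can remain undetected at some 700 mg/L. That doesn't hold in every lab, so anyone measuring ferments should check with all three standards and a low-yeast counterpart containing at least as much acid. Overlapping diacetyl would be a reason to try a polar column or a drift tube around 120 °C.

These cells, though, hold only pure acid and water. Nothing in them produces either aroma compound, and the water controls show that the films contribute no peaks at those positions. Ordinary matching is sufficient.

I'll integrate the same windows in every run and convert the responses with an acetic acid calibration series, since IMS response is not linear over a wide range. Then I'll compare replicates at equal film area, temperature and exposure time. The film that lets the least acid into the jar ranks first.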